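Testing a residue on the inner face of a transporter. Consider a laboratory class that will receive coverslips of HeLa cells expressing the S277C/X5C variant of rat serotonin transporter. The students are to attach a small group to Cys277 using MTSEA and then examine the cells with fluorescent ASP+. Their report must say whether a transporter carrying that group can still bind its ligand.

Surviving signal describes modified transporter only when modification is complete. A sparing dose of digitonin, 10–15 μg/mL, permeabilizes these cells poorly, and roughly half the binding survives even 5 mM MTSEA. A student would wrongly conclude that the modified protein still binds. With 25 μg/mL, inhibition is complete.

The class should therefore mix 25 μg/mL digitonin with MTSEA at 1 μM to 5 mM and treat for five minutes at 22 °C. After washing, the cells receive 10 μM ASP+ for five minutes, followed by three rapid washes. Only membrane fluorescence is counted. The detergent nearly eliminates uptake but spares more than half the binding signal.

Background measured with 10 μM fluoxetine is subtracted, and each value is divided by that of cells given the same digitonin without MTSEA. The parent construct, X5C, is processed in parallel. It too is inhibited, but a few hundred times more slowly.

Complete loss of binding in the mutant, set against that much slower loss in the parent, supports the conclusion that modifying Cys277 abolishes binding.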